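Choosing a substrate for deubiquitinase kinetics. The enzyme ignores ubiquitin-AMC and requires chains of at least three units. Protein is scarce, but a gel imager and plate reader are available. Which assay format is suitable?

I'd use a gel-based cleavage assay with tetraubiquitin of the preferred linkage, carrying one fluorophore on the proximal end. It needs little protein and resolves each product.

1. Mix 250 nM substrate with 5, 50 or 500 nM enzyme in 20 µL containing fresh DTT.
2. Quench six aliquots over an hour in SDS buffer. Don't boil them, since chains can smear.
3. Image the fluorescence and fit substrate loss to an exponential. Well below KM, the rate constant divided by enzyme concentration gives kcat/KM.

Check once that unlabeled chains are cut similarly. If your imager lacks fluorescence, use 2 to 5 µM chains and Coomassie. For many variants or inhibitors, fluorescence polarization with labeled triubiquitin is faster, provided your reader supports it.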